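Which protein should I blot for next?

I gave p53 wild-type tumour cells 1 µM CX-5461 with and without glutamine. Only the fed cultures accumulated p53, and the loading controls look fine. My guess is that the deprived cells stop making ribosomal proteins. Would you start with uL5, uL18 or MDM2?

I would measure pre-rRNA first. Glutamine-deprived cells keep making uL5 and uL18, but 1 µM may not deplete their pre-rRNA at all, leaving p53 nothing to respond to.

Run vehicle, 1 µM and 10 µM for eight hours in both media. Pair the p53 blot with RT-qPCR for the 5′ external transcribed spacer, normalising within each medium. The higher dose can restore both responses, although that evidence comes from colorectal cultures and DNA damage may contribute to the p53 rise. Pursue downstream proteins only if pre-rRNA falls without p53 rising.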